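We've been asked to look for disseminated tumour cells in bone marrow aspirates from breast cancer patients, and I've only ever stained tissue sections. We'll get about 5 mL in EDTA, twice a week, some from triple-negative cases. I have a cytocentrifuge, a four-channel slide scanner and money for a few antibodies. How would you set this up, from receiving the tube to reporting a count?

I'd use density separation, cytospins and keratin/CD45 immunofluorescence, practising first on spiked samples.

1. Ask for the first pull, to limit blood dilution. Keep it at room temperature and process within 24 hours.
2. Dilute 1:1 in PBS, strain, and spin over Ficoll at 400 g for 30 minutes, brake off. Wash the interface twice and count.
3. Cytospin onto charged slides, about 500,000 cells per large chamber, or 100,000 per standard spot. Air-dry and freeze spares at minus 80°C.
4. Fix in 4% formaldehyde for 10 minutes, permeabilise in 0.1% Triton for 5, and block with serum and Fc block. Antigen retrieval is unnecessary.
5. Stain for an hour with unlabelled pan-keratin (AE1/AE3 plus C11), wash, then add Alexa 488 anti-mouse IgG1 and Alexa 647 CD45, then DAPI. Broad coverage helps with triple-negative cases, where EpCAM is unreliable, and the secondary brightens keratin-low cells that direct conjugates can miss. Choose a non-IgG1 CD45, such as the IgG2a clone 5B1, or leukocytes will turn green too. Leave orange empty to reveal autofluorescence.
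6. Include MCF-7 and keratin-low MDA-MB-231 spikes, an equal number of patient cells with isotype control, and non-cancer marrow when available. Set exposure on the 231s and check their recovery in marrow.
7. Scan two million cells and have two readers confirm intact, nucleated, keratin-positive, CD45-negative cells. Check morphology, because plasma cells can mimic them.
8. Report cells found, cells examined and control results. Expect zero to a few.

If matching older clinical studies matters, use alkaline phosphatase immunocytochemistry with the consensus morphological criteria instead.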